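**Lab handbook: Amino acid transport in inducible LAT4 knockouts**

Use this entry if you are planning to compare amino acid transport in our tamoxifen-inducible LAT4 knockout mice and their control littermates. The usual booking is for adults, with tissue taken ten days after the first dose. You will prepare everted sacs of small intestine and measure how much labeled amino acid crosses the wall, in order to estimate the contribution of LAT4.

A hasty verdict would dismiss day 10 data as too early, and would be wrong about this tissue. The long wait belongs to kidney, where cortical LAT4 protein lingers for weeks after induced deletion has removed the mRNA. This assay uses small intestine, where the protein is almost gone ten days after tamoxifen begins. The usual booking is correct.

1. **Assign littermates by genotype.** Balance age and sex between the groups so that neither is confused with the effect of deletion.

2. **Give both groups the standard tamoxifen course in the approved animal protocol.** Treating controls as well keeps effects of the drug and vehicle out of the comparison. Record the date of the first dose, since the schedule counts from it.

3. **Keep food and collection time consistent.** Intestinal transport varies with feeding and time of day, so alternate knockouts and controls through the session.

4. **Collect tissue on day 10.** Take the same segment from every mouse, because transport differs along the gut. Rinse it and move it promptly into oxygenated buffer to keep the epithelium viable.

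5. **Prepare and incubate the sacs identically.** Use matching lengths, substrate concentrations, temperatures and incubation times. Each of these changes the amount transferred regardless of genotype.

6. **Measure the label in the fluid inside each sac.** Convert it to an amount of amino acid, then divide by tissue weight and incubation time so that preparations can be compared.

7. **Average the sacs from each animal.** The mouse is the experimental unit, and counting its sacs separately would overstate your precision.

8. **Compare knockouts with controls.** State the segment and the interval since the first dose, and report the day 10 difference as the effect of losing intestinal LAT4.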